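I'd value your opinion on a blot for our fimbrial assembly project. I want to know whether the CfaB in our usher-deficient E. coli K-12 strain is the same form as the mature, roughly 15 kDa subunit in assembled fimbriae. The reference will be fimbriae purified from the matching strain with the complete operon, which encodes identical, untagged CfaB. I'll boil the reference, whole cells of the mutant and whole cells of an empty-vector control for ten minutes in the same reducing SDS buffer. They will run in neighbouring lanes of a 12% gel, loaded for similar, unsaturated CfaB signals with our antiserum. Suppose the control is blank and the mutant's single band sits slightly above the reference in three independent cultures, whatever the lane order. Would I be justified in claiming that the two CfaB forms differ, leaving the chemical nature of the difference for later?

A blank empty-vector lane makes a cross-reacting host protein unlikely, and identical, untagged coding sequences remove the simplest reason for a size difference. Ten minutes of boiling in reducing SDS should dissociate and unfold the subunits in both preparations. Matching unsaturated signals guards against a heavy band appearing displaced, while three cultures and changed lane orders make an odd culture or an uneven gel unconvincing explanations. I would believe that your shift is reproducible.

Does it belong to CfaB itself, though? The reference runs almost alone, whereas the mutant's subunit runs with a whole cell's proteins, salts, lipids and lipopolysaccharide. Using the same buffer does not equalize those. Unassembled subunits also tend to be degraded, so matching the CfaB signals may require a heavy load of mutant cells. On a standard 12% gel, a 15 kDa protein runs fairly near the front, where small proteins, detergent and the short lipopolysaccharide of K-12 can disturb migration.

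Identical CfaB molecules could therefore sit slightly higher in the lysate lane. That effect would recur with every culture and follow the sample wherever you loaded it. Your blank control could not reveal it, because it contains no CfaB to be displaced. You might then go looking for a modification that does not exist. A real difference, such as a retained signal peptide, remains possible, but that peptide is normally removed at the inner membrane before the subunit meets the usher, so the mutation gives no strong reason to expect it.

I would hold the claim for one more blot, since I cannot tell from these lanes which explanation is right. Mix the purified fimbriae into empty-vector cells before boiling, using the same cell load as for the mutant, and run that mixture between the mutant and the pure reference. If the added CfaB rises to the mutant's position, the surrounding material explains your shift. If it still runs below the mutant's band, you can reasonably say that the forms differ and leave the chemistry for later.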